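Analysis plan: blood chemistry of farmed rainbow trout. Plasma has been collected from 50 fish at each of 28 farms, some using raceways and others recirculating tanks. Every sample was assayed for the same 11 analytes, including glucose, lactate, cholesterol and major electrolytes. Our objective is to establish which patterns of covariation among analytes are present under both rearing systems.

With only 50 fish per farm, separately estimated PCA loadings will be noisy. Truly identical components could often miss a congruence of .95 despite optimal rotation, so values near .89 will not be taken to establish differences. We will instead standardize within farms and run a simultaneous component analysis, holding some loadings equal everywhere and letting the remainder vary by rearing system. Keeping total components constant, we will fit every split and report as shared the largest set whose constraint sacrifices little explained variance. Neighboring splits will also be reported, because merely similar components can appear common.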